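After twenty-four hours with peptides, a well of blood cells can contain many interferon-gamma producers that never recognised the peptide. True responders have roused their neighbours, so counting every producer overstates the number of antigen-specific T cells.

A worm transgene driven by a germline promoter may likewise appear in an unintended place, the intestine, possibly because of its introns. Its effects could then be wrongly assigned to the germline. The mechanisms differ, but both labels are less exclusive than assumed.

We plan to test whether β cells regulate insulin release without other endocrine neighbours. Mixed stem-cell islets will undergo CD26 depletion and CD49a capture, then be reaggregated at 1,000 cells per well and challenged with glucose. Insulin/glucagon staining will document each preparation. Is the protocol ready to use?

The claim depends on a marker excluding everything else, yet unexamined cells can qualify and contribute to the outcome.

- **Label:** bead selection corresponds to interferon or the promoter.
- **Unintended participants:** δ cells may correspond to bystanders or intestine.
- **Error:** restraint of secretion by their somatostatin would look intrinsic to β cells.

Revise the stain first. This sort can keep δ cells with β cells, and a glucagon antibody won't reveal them. Evidence across laboratories is inconsistent, so measure your own carryover. Before reaggregating, stain sparsely plated cells for insulin, somatostatin and DAPI, and classify several hundred. If somatostatin-only cells are common, describe the aggregates as β-enriched with δ cells, and withhold the claim that β cells act alone.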